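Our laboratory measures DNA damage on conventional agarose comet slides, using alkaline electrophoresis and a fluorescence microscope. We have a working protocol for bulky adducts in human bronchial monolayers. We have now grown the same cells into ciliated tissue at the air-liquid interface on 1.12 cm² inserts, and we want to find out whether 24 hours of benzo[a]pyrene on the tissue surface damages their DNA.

A comet tail forms when breaks let DNA migrate. A bulky adduct is not a break, and the gap made during its excision closes quickly, so damaged cells can look normal. Hydroxyurea (HU) and cytarabine (AraC) stall gap filling and let breaks accumulate. Roughly, then:

Treated tail = baseline + inhibitor background + exposure-related breaks.

Vehicle tail = baseline + inhibitor background.

Subtraction isolates the response, but tail DNA has a ceiling, so a large background leaves little range for it. The usual 1 mM HU with 10 µM AraC is tolerated by monolayers yet raises background in differentiated tissue, for unknown reasons. This happens before harvest, so it affects slides as much as microwell chips. It follows that you should search downward, centering on **0.25 mM HU with 2.5 µM AraC**.

1. Prepare basal media with 0, 0.125, 0.25, 0.5 and 1 mM HU, each with one hundredth as much AraC. Assign vehicle and benzo[a]pyrene inserts to each.
2. Rinse away mucus and dose apically in buffered saline with 0.5% DMSO. Surface dose is concentration times volume divided by area, so 85 µL of 7.5 µg/mL gives about 0.57 µg/cm². Much lower doses may show nothing. Keep the inhibitors present for all 24 hours.
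3. Scrape, then digest in 0.025% trypsin with 0.75 mg/mL collagenase for 10 minutes at 37°C. Add trypsin inhibitor, disperse, embed promptly and run the slides.
4. Score median percent tail DNA per insert. Keep a pair that reveals damage without cytotoxicity or controls above 20–30%.
5. Test about 0.04–1.14 µg/cm² with and without that pair, against matching vehicles. Check CYP1A1 induction for metabolic competence, and lactate dehydrogenase release and barrier resistance for toxicity.

These amounts rest on limited chip-based work, so let the pilot settle them for your donor and slides.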